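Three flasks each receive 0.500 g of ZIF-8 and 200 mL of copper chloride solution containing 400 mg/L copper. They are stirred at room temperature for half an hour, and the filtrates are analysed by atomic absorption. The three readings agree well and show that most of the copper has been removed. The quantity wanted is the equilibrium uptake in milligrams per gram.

A dissolved copper reading records everything captured so far minus everything released so far. The procedure follows from that fact.

Begin with conservation of copper. For volume V, initial sorbent mass m, and concentrations C₀ at the start and Cₜ at time t, we have C₀V = CₜV + qm. Uptake is therefore q = (C₀ − Cₜ)V/m. Setting Cₜ to zero gives 160 mg/g here, which is merely the supply ceiling.

Differentiating gives dq/dt = −(V/m)dCₜ/dt. Nothing requires this to stay positive. If fresh ZIF-8 captures copper quickly, then turns more slowly into a solid that holds less, q passes through a maximum. An early value is then no lower bound. Surplus sorbent undergoes the same change, and replicate flasks reproduce the same peak.

Under conditions like these, the final level can be about 20–25% below the half-hour value. Weak binding with framework collapse is the inferred cause, and not all laboratories find the same behaviour, so test it as follows.

1. Because capture is fast and transformation slower, rerun the flasks with sampling at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then 6 and 24 hours. Keep aliquots small and filter them at once.
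2. Because falling q means rising Cₜ, plot concentration first. An upturn exceeding replicate scatter indicates release.
3. Because equilibrium requires dq/dt = 0, but a peak also satisfies this briefly, calculate uptake from several consecutive late points that agree within error. List the peak separately as transient.
4. Because the pseudo-second-order law, dq/dt = k(qₑ − q)², with rate constant k and equilibrium uptake qₑ, never gives a negative slope, distrust its parameters if uptake falls.
5. Because the solution cannot identify the solid, compare diffraction patterns before and after, then weigh and digest the residue to balance copper and zinc. If the phase has changed, assign the plateau to the transformed material.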